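Anything joined to a molecule brings its own bulk, charge and greasiness, and can change how that molecule interacts.

The human ion channel TRPM2 normally opens in response to hydrogen peroxide. With three copies of the HA detection tag on its tail, it reaches the cell surface but barely responds, probably because a neighbouring domain is disturbed. One copy is largely tolerated.

Light-activated probes identify a small molecule's RNA targets by bonding to them. A built-in capture tag can bring down enough unrelated RNA to hide the target, probably through weak binding by the tag or its linker. In both cases, a convenient attachment misrepresents its carrier.

Exercise.

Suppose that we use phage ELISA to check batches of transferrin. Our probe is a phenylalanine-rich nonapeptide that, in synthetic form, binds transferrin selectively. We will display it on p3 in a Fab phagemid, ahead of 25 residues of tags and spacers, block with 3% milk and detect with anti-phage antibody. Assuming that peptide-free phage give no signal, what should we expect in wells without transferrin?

Solution. The peptide corresponds to the channel or small molecule, and the 25 residues to their tags. Analogy cannot tell us whether binding will be lost or gained. It is a particular finding, thinly supported and unexplained, that such fusions can bind blocked wells. The blanks may therefore be high, making a good probe seem indiscriminate. Peptide-free phage offer no assurance, because they lack half of the sticky combination.

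Display the peptide on three alanines, removing the tags and any intervening amber codon. Titrate long and short versions at equal virion concentrations on transferrin and milk-only wells, including both empty vectors. If the linker contributes, the short version should lose background and retain transferrin binding, in which case use it for the batch checks.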